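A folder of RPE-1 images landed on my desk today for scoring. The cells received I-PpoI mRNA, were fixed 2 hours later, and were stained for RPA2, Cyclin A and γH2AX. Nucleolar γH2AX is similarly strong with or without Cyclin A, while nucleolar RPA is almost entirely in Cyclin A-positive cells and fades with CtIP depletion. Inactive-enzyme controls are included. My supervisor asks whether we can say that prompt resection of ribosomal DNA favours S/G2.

G1 cells begin gathering nucleolar RPA roughly 4 hours after I-PpoI transfection, possibly because repeated cutting keeps breaks open. That can erase the contrast with S/G2 in a 6-hour sample. These cells were fixed at 2 hours, ahead of that rise, and both groups were cut, so the straightforward comparison holds. I will set my threshold on the inactive-enzyme images and calculate the RPA-positive share of damaged cells in each group. If the counts bear out the images, I will tell my supervisor that prompt resection favours S/G2.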